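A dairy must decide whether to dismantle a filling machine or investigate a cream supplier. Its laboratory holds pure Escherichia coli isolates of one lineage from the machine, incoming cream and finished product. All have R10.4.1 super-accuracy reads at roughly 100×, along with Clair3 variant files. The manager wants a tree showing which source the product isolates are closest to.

A well-supported SNP can be missing from a Clair3 file, because the caller sometimes labels it heterozygous and `--haploid_precise` then deletes it.

**Question 1. How could this misdirect the manager?**

Suppose a few SNPs unite the machine and product isolates. If they vanish from every carrier, the cream may look equally close. Recounting the reported positions will not help, because these positions were never reported. If they vanish from only some carriers and absence is read as reference, true relatives move apart. Admitting every heterozygous call would distort the tree further with false SNPs.

**Question 2. How should the alignment behind the tree be built?**

Map to a complete, closely related genome. Run Clair3 using the matching model and `--include_all_ctgs --no_phasing_for_fa --haploid_precise`. Most importantly, obtain a second set of candidates from those alignments with PACU or BCFtools.

Give each caller a quality threshold based on its own scores and an initial frequency threshold near 0.8. Unite the sites from both callers and all isolates, then count bases there in each isolate. Record a base only with a clear majority on both strands, and otherwise record N.

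Examine conflicts by running Clair3 without the haploid option, recovering a heterozygous call only if the counts and second caller agree. Retain repeats that map uniquely at ordinary depth, as they may hold informative SNPs. Apply Gubbins if appropriate, checking that it removes comparable regions from each call set.

**Question 3. When can the tree support a decision?**

The deciding branch should appear with both callers and rest on the same alleles. Otherwise it is unresolved. Check marginal groupings with polished assemblies, and compare both mapping and assembly with Illumina results for some isolates, since either can perform better. This also tests the pooling and recovery, which remain unbenchmarked, and can expose basecalling errors common to both callers.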